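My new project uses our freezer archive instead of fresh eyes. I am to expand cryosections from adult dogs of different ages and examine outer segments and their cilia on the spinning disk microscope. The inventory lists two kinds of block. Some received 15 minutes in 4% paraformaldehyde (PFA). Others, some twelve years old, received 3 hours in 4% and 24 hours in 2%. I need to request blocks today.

Habit from mouse work points me toward the lightly fixed blocks, but I should request the others. Brief fixation leaves canine outer segments badly damaged after expansion, even when their cilia look fine. The 3-hour plus 24-hour schedule protects them better and still permits roughly fourfold expansion. A decade in the freezer does not rule such tissue out.

I'll cut 20 µm sections and anchor them in 2% acrylamide with 1.4% formaldehyde at 37°C overnight. After infiltration and gelation, they get the entire 90 minutes in SDS buffer at 95°C, since that is the treatment known to work with long fixation. Then I can expand and stain.

My first gel should answer two questions. Do rhodopsin and cone arrestin outline shapes like those in a neighboring unexpanded section? And has the gel diameter grown about 4.2 times? I'll also try each antibody before committing scarce blocks, because equal brightness isn't assured.

I expect mild outer segment damage, probably from sectioning. If exact shape becomes our main question, I'll ask for unfrozen punches fixed the same way.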